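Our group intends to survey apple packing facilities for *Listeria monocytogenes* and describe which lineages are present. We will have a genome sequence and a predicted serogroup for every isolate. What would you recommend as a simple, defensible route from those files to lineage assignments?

Build a neighbor-joining tree from core-genome MLST allele differences, using references from all four lineages to label its branches. Serogroup alone can mislead, because lineage III, sometimes plentiful in these facilities, includes strains carrying the IIb marker ORF2819.

Then locate each IIb isolate. If it clusters with lineage I, as most IIb clones there do, accept that assignment. If it clusters with lineage III, report lineage III and retain IIb as its molecular serogroup. If its position is unclear, check the assembly and leave the lineage unconfirmed until you can place it.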